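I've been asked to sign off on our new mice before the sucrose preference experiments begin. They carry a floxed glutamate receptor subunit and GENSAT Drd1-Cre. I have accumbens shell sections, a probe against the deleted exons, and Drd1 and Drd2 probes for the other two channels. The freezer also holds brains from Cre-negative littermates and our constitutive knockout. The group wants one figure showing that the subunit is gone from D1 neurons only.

I can't assume the D2 neurons are spared, since this driver can strip the mRNA from most of them too. Evidence across alleles is thin, so I'll measure ours against Cre-negative D2 cells. The constitutive knockout belongs in the same run, because even a deletion probe can call about a fifth of null cells positive. I'll set thresholds on those two genotypes, count positive fractions blind, and calculate (conditional − null) / (control − null) for each cell type. I'll sign only if D1 is near zero and D2 is near one.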